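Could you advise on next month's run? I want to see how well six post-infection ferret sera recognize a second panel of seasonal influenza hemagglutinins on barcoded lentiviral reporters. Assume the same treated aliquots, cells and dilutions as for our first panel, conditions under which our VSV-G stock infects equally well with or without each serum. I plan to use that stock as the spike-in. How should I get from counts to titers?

Use your usual normalization. Ferret sera can reportedly inhibit VSV-G lentivirus, which would understate neutralization and be a reason to try RdPro. Your standard, however, is unaffected by these very aliquots at these dilutions, and only a change of species, source or treatment would reopen the question.

Add enough to give about 1% of the viral DNA recovered without serum. Divide each well's test-to-standard count ratio by the no-serum ratio, fit the dilution curve, and take the reciprocal dilution at 0.5. Stay with VSV-G for the second panel.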